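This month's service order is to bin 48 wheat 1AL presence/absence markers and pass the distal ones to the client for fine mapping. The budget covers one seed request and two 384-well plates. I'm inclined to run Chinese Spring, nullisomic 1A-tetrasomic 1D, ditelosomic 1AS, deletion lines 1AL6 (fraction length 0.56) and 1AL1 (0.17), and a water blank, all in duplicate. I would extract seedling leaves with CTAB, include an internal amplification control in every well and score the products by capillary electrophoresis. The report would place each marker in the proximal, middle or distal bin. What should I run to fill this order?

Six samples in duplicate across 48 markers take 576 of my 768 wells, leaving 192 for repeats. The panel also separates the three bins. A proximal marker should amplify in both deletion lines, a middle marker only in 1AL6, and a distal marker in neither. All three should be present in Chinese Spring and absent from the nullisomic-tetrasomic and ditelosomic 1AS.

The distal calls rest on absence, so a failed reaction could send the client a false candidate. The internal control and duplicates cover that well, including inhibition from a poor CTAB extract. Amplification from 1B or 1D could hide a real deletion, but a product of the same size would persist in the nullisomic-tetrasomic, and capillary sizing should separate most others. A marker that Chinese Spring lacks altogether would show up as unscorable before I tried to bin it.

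All those controls test the markers, but what tests the deletion itself? A band in 1AL6 shows that the sequence exists somewhere in that plant, without proving that it lies inside the breakpoint. A distal marker retained there would look exactly like a middle one. There is no way to infer which stock has such a fault, but limited experimental evidence indicates that 1AL6 amplifies some distal markers. Why it does so, and how often, remain unsettled. Trusting its nominal 0.56 boundary risks leaving good candidates off the client's list.

I'll request 1AL3, at fraction length 0.61, alongside the other five stocks. That brings the run to 672 wells and leaves 96 for repeats. Anything lost from 1AL3 ought also to be lost from 1AL6, so reproducible exceptions will reveal retention in my seed lot. Among markers tied to 1AL, I'll report those present in 1AL1 and 1AL3 as proximal, those in 1AL3 alone as middle, and those in neither as distal, regardless of 1AL6.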